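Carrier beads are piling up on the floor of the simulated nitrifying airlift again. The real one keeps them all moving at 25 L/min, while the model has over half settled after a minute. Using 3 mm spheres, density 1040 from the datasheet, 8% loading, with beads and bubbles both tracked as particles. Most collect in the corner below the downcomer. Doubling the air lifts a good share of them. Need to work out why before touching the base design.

My best bet is that the modelled beads settle too fast. At 1040 they sink at about 4 cm/s, but at 1020 it would be nearer 2.5 cm/s, and the datasheet may not describe soaked, colonised carriers. I'll time twenty beads from the reactor falling through its own liquid, then drop one in still liquid in the model. If they disagree, I'll correct the diameter and density to match.

If they agree, weak circulation is next, which also fits the response to doubled air. I'll compare downcomer velocity with a timed bead or dye pulse in the real vessel. If the model is slow, I'll check two-way bubble coupling, bubble size and sparger position, and get at least ten cells across the bottom clearance. If bubbles are grouped into parcels, I'll check the third-law coupling exponent before refining the grid. M-Star has used 0.5 by default, so 50 bubbles push like seven, which can roughly halve circulation. At this air flow I'd track bubbles individually, or set the exponent to 1 and check that the run stays stable.

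If circulation matches too, that leaves contact and near-wall behaviour. I'll make sure the floor isn't set to capture particles, cohesion is off and bead collisions are on, then try friction near 0.1.

For the next run, I'll establish circulation for 30 to 60 s before releasing the beads evenly, since a pile formed during startup is harder to lift than to prevent. The base stays as it is until the model suspends them at 25 L/min and roughly matches the air rate at which the real ones start settling.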